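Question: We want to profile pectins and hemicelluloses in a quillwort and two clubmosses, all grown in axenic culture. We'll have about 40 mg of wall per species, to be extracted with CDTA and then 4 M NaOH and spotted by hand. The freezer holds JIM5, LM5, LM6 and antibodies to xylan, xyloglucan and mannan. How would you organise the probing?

Best answer: With field material I'd worry about polysaccharides from attached algae and fungi, but axenic cultures spare you that. What you do face is a fractionation scheme being carried beyond the organisms that gave it its reputation. The same polymer can come loose easily from one matrix and resist in another. Anyone who assays only its traditional fraction then records "absent" for something that merely came out later.

For you, the traditional arrangement would be pectin antibodies on CDTA and the rest on NaOH. If your plants hold on to their pectin through the first step, you could end up announcing an evolutionary loss that never occurred.

There is a specific reason for suspicion. In their relatives the spikemosses, homogalacturonan, galactan and arabinan epitopes come out chiefly in NaOH. The cause is unknown, and kinship doesn't guarantee the same behaviour, so settle it with a pilot.

Run the whole panel on both extracts of each species. Keep JIM5 on the alkali spots: ester removal sounds as though it should abolish binding, yet JIM5 can detect homogalacturonan extracted in 4 M NaOH. Its performance after alkali varies between labs, so pair it with LM19, which recognises the unesterified form. For each antibody, calculate NaOH / (CDTA + NaOH) from unsaturated spots representing equal starting wall mass. Retire an extract for that antibody only if it repeatedly contributes almost nothing.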